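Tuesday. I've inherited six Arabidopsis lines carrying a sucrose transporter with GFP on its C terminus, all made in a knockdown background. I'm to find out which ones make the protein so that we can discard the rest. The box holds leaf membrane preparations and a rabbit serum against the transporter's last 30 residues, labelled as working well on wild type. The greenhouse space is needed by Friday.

My first thought is to run one blot and bin the blanks. But GFP is attached to the very stretch the rabbit saw. Such a short immunogen may have yielded only a few epitopes, and any that require a free carboxyl end are now gone, however thoroughly I denature. I could throw out six good lines. I don't know how common that is, since the evidence is slight, so I'll test this serum directly.

I need an antibody to the central loop or N terminus. Anti-GFP would find the fusion, but would tell me nothing about native transporter left in this background.

I'll load wild type, the untransformed parent and all six lines on twin gels, one for the serum and one for the second antibody. A line counts as expressing when I see a band roughly 27 kDa above where the native protein runs.

If both antibodies show it, the serum is fine. If only the second does, I'll keep the serum just for tracking native protein. If neither does, I'll write "unconfirmed". No plant gets discarded on the serum's silence alone.

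To compare lines, I'll normalise to loading and keep exposures linear. My detection limit must come from diluting a fusion-positive extract, as wild-type dilutions test the wrong molecule. Should we later make a degradable version, I'll run parent and tagged plants under both conditions, insist on a stabilised fusion band, and then take 1 − (degrading signal / stabilised signal).

I'll leave the membranes uncut to catch processing, which could part the transporter from its tag. Any fragment shifted relative to wild type still has the tagged end.

For later staining of sections, a gap might just be a masked epitope. I'd want antibodies to other regions, many cells picked only by a reference marker, and another membrane protein stained to prove access.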